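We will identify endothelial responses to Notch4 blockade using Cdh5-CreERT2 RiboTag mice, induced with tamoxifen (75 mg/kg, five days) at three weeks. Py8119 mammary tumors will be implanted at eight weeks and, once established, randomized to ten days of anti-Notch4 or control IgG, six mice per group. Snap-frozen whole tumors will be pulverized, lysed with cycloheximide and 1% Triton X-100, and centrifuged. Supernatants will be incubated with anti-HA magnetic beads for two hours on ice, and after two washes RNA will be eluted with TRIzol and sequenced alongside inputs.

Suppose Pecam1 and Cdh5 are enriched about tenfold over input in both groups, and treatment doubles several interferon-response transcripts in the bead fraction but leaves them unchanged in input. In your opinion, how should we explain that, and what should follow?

RiboTag recovers transcripts on ribosomes from cells that have undergone Cre recombination. The tag is permanent and inherited, so vessels growing into the tumor from labeled host endothelium will carry it, and the five-week gap allows tamoxifen to clear. Snap-freezing also avoids the stress responses caused by tissue dissociation. Tenfold enrichment of Pecam1 and Cdh5 indicates good endothelial capture, with similar performance in both groups.

The main question is whether the interferon signal could be carryover from tumor or immune cells, since two washes will leave some background RNA on the beads. For carryover to double these transcripts, they would have to become more abundant in the lysate, or the treated pulldowns would have to be substantially dirtier. The unchanged inputs argue against the first, and the matched marker enrichment argues against the second. A constant background would instead shrink a true endothelial fold change.

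There is also no conflict between the bead and input results. Tenfold enrichment implies that endothelium supplies at most roughly a tenth of the input RNA, and probably less. If it contributes about 5% of a given interferon-response transcript, doubling that contribution raises the whole-tumor level by only about 5%, which would be lost in variation among six mice. The flat input therefore does not imply regulation specifically at translation, since increased endothelial transcription would give the same pattern.

Provided the changes survive multiple-testing correction, the best explanation is that Notch4 blockade increases ribosome-associated interferon-response transcripts in tumor endothelium, a response diluted out in bulk tissue. It could be a direct effect or a response to local cytokines. The next steps are to test the interferon gene set as a whole, localize leading transcripts to CD31-positive vessels by in situ hybridization, and use interferon receptor blockade to determine which pathway drives the response.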